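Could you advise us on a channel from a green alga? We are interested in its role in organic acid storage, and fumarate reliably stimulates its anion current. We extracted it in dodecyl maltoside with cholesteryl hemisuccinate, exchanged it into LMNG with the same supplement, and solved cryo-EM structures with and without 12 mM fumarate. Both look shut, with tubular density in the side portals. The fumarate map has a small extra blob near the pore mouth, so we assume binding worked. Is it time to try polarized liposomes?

First find out whether cholesteryl hemisuccinate (CHS) is hiding the response. Its sterol can sit in a portal while its succinate binds the arginines meant for fumarate, apparently favoring lipid-plugged states. Because it accumulates in micelles, even micromolar CHS may withstand millimolar ligand. A blob at the mouth does not show that fumarate reached the activating site.

I would work in this order, with most effort on steps 2 and 3.

1. Reexamine the portals for sterol-shaped density whose head group touches likely fumarate-binding residues.

2. Repeat your extraction and LMNG exchange with no CHS at any stage, keeping everything else constant. Freeze grids both with and without fumarate, or you will be unable to tell ligand effects from the effects of removing CHS.

3. Run focused classification on the pore and portals without symmetry, giving old and new datasets the same effort. Symmetric averaging smears unevenly placed lipids. Compare pore contents and side chains, because unplugging may shift the backbone by only about an ångström.

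4. Identify any tubes that remain. Chains of 16–18 carbons point to phospholipid, whereas LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can confirm that a lipid is present, though not where it sits.

5. Compute each pore profile twice, with the lipids included and deleted. A radius that exceeds the roughly 1.8 Å needed by bare chloride only after deletion indicates a plug.

6. Mutate the proposed contacts and measure fumarate responses by patch clamp. Simulate any wide class under voltage, since width alone does not establish conduction.

This explanation rests on overlapping binding sites in one channel, without complete controls, and lipid gating in native membranes is unproven. It is most plausible if your portals connect the ligand site to the membrane. For now, say only that you detected no fumarate-dependent conformational change with CHS present. If removing it alters nothing, go ahead with the liposomes.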